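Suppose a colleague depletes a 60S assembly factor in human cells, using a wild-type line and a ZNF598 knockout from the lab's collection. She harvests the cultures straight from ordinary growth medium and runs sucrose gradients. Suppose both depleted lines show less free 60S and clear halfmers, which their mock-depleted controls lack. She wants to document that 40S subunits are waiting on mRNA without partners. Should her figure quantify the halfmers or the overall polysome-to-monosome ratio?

She should quantify the halfmers. They can mislead when used to judge ZNF598 activity in anisomycin-treated human cells, where they can persist without the protein. Her cultures receive no collision-inducing treatment, and her question concerns subunit supply. Halfmers are valid evidence of unpaired 40S subunits in a 60S biogenesis defect, and seeing them in the knockout does not weaken that reading. The overall ratio would address her question less directly. She should measure halfmer area relative to total ribosomal signal, compare each line with its mock control and show the reduced 60S peak alongside.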